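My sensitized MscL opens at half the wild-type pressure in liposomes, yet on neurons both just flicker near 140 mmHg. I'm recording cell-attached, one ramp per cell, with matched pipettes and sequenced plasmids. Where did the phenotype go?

The phenotype is most likely hidden because you stop at one ramp. Early ramps often evoke partial responses, bursts of small events whose threshold barely differs between variants. The difference shows in the full responses that often follow with repetition, which are larger, less noisy and close sharply on release. Probably the cortical cytoskeleton initially carries load that goes straight into the lipid in a liposome.

Give each patch about ten ramps to start with, 10 to 20 seconds apart, continuing through the flickers to about 150 mmHg (for 6 to 10 MΩ pipettes). Treat both constructs identically. Classify sweeps by waveform, blind to construct and pressure, and reject those whose baseline doesn't recover. Compare full-response thresholds once they settle, with cells as replicates. Report patches that never convert, without substituting their partial thresholds.

Then excise the same patch inside-out and ramp again, expecting a threshold near that of the full responses. Start with about five cells per construct, plus reporter-only controls, and look for openings of roughly 1.5 to 3 nS, depending on your solutions. If only excision works, make the comparison there. If you need to stay cell-attached, try 1 to 5 µM latrunculin A for about 30 minutes, with a vehicle control, or patch blebs.

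If control neurons flicker in the same way, you have probably been scoring seal stress or native channels, both plausible at 140 mmHg.

If even excised patches give no large openings, suspect poor surface expression, which sequencing can't exclude. Try the same plasmids in HEK293 or N2a cells. If they work there, allow longer expression in neurons or change the promoter. If they don't, check codon optimization and consider adding a Kir2.1 ER export signal.

Compare the mutant to wild-type ratio across preparations, since absolute pressures depend on patch geometry. Keep the first-ramp data separately too, because if you eventually want to stimulate intact neurons, those responses may be closest to what you'll be working with.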